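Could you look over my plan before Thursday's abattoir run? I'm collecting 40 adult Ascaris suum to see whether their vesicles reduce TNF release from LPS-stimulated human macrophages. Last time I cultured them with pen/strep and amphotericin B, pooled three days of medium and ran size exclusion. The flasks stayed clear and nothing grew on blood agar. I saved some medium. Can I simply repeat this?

Add ciprofloxacin and daily mycoplasma testing first. Mycoplasma from the gut can survive your drugs without showing in flasks or on plates, then elute with vesicles and alter TNF through TLR2. Endotoxin assays miss it too. Run PCR on your saved medium before trusting that batch.

On Thursday, prepare 0.9% saline containing, per mL, 10 µg ciprofloxacin, 200 U penicillin, 200 µg streptomycin and 1.25 µg amphotericin B. Wash at 37 °C four times for 15 minutes and three times for an hour, replacing the solution each time. Halve all four concentrations for culture in serum-free RPMI, and include them at every daily change. Finish after three days.

Check each harvest by mycoplasma PCR or luminescence kit, alongside agar. Combine only double negatives with similar activity. Keep your column, measure endotoxin in the product, and include vesicle-only, vesicle-depleted and processed worm-free controls.

The case for ciprofloxacin rests on one laboratory's experience, so keep a separate flask without it to compare contamination, movement and vesicle activity.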